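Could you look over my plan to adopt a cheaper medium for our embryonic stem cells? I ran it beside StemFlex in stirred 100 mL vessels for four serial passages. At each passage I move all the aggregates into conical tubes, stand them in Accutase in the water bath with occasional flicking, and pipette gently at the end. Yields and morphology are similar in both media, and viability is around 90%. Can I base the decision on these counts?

Yes, you can compare the media from the counts you have. The time to distrust a healthy-looking harvest is when aggregates from a new medium are dissociated by fast stirring in a small volume of enzyme. Half the cells or so can then disappear with little effect on viability, and shear is the suspected cause. That loss is measured against a sample digested gently in a tube. Your entire harvest already gets the gentle treatment, so such a reference would only repeat it on a smaller scale.

Go ahead with the ordinary analysis. For each passage, divide viable cells harvested by viable cells seeded. Multiply successive values to obtain cumulative expansion, and plot its logarithm against days in culture. Look for straight lines with similar slopes, judging any gap against your normal variation between StemFlex runs. Then complete your routine pluripotency and karyotype checks.

If those hold, adopt the cheaper medium, and record the feeding schedule and tube dissociation as part of the process you approved.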